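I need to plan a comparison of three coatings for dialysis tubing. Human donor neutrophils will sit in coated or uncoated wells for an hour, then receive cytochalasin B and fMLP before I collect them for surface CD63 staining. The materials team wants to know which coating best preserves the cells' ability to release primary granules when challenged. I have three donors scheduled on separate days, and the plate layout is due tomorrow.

Each coating needs its own unchallenged wells, because contact alone might change resting CD63. In mouse HoxB8 neutrophils, deleting signaling proteins such as SYK lowers that starting level without cutting the fold response. If a coating shifted it too, my endpoint stain would blend two different effects.

I also want evidence that cargo comes out. In those mouse cells, substantial CD63 staining survives when *Yersinia* YopH blocks myeloperoxidase (MPO) release, though I hold that comparison loosely because the assays are separate and the doses differ. Neither effect is a given in human cells with a soluble stimulus, so my layout has to check.

I'll take supernatant for MPO and cells for CD63 from each well. For every donor, I'll subtract each coating's unchallenged value and divide its increase by the uncoated increase. I'll list resting values, absolute gains and fold rises as well. MPO is only a cross-check, since its narrow range could conceal a small response.

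If both readouts show the same loss of response, CD63 can choose the coating. If they diverge beyond experimental noise, I'll assay elastase and base my recommendation on released cargo.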